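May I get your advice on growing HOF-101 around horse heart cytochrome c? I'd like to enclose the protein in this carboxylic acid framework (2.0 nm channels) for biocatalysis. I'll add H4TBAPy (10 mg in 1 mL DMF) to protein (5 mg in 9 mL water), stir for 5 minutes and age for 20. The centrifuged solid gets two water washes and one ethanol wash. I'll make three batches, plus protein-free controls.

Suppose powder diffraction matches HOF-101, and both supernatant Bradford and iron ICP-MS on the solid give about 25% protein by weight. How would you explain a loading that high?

The mass balance is reasonable. Complete recovery of both ingredients would give 33% protein, so 25% means capturing about 3.3 mg of your 5 mg if all the linker precipitates. Iron in the washed solid also confirms that the protein lost from solution really is there. But cytochrome c is roughly 3 nm across, too large to enter intact 2.0 nm channels while folded.

Could it simply coat the crystals? A packed monolayer holds roughly 2 mg per square metre, so you would need about 170 square metres of external surface per gram of framework. That implies rods only about 30 nm thick. Rods a few hundred nanometres thick would carry just a few percent protein, and this positively charged protein is unlikely to build wash-resistant multilayers. Surface binding should be a minor share unless your crystals are exceptionally fine.

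A separate protein precipitate could escape diffraction, but cytochrome c is very soluble at about 0.5 mg/mL in 10% DMF, and the water washes precede the ethanol. That is also unlikely to supply most of the loading.

The likeliest explanation is that the framework grows around the protein. The lysine-rich surface gathers linker carboxyl groups through charge attraction and hydrogen bonding, promoting nucleation as the poorly soluble linker meets water. Pyrene stacking then extends the crystal, trapping protein in defect cavities larger than the channels while the surrounding lattice still diffracts as HOF-101. Channel width therefore doesn't limit loading. Reduced nitrogen uptake per gram of framework and microscopy showing protein throughout the crystals would support this picture.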